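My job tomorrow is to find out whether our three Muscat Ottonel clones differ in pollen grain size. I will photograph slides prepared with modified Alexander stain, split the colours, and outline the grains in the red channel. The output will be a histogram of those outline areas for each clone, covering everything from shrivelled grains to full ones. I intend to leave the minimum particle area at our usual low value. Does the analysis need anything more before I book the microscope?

This cultivar and stain remind me of the small fuchsin-stained blobs that can sit beside viable grains. They cause trouble when viability is calculated as a green count over a red count, because they register only in green and any that are counted raise the ratio. For that job I would set the green minimum separately, just below the smallest viable grain, and check against hand counts.

All my outlines come from red, though, where the blobs do not appear. Whatever they consist of, they will not add objects to my histograms. Raising the minimum would only risk cutting off the small aborted grains that I mean to measure.

So I will calibrate with the stage micrometer, keep lighting and staining time constant, and threshold the red images. I will fill holes, separate touching grains and exclude those cut by the image edge. After a routine look at the outlines, I will export the areas and compare clones using several vines of each. The usual low minimum stays, and I can book the microscope.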